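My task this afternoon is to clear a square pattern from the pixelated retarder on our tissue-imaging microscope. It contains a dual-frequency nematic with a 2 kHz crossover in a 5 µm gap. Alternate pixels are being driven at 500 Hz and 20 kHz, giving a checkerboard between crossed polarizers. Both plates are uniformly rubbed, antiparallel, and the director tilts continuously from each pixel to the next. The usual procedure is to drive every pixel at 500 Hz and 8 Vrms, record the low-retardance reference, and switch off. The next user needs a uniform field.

A square pattern in a dual-frequency cell makes me ask what the squares are made of. Low-frequency erasure is unreliable when patterned anchoring supports a metastable network of disclination lines. An energy barrier then separates the network from the line-free texture, and parts of it can come back after the bulk has been held upright. In such a cell I would first sweep down through crossover to disrupt the lines.

Here the rubbing is uniform and the director is continuous between pixels. The checkerboard is just a difference in tilt maintained by two drive signals. There is no disclination network to destabilize, so the usual procedure is right.

1. I will note the temperature and save the present pixel settings, in case the previous user wants them back.
2. I will set every pixel to 500 Hz at 8 Vrms. That is comfortably below the 2 kHz crossover, so the dielectric anisotropy is positive and all the pixels will tilt toward vertical.
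3. I will wait for the transmitted intensity to settle. The pixels that were at 20 kHz start nearly flat and have the farthest to turn, so those are the ones to watch.
4. I will record the low-retardance reference. A small residual retardance is normal, because the layers next to the plates remain anchored.
5. I will switch off and let the rubbed surfaces return the whole cell to its uniform, nearly planar alignment.
6. I will take the customary image between crossed polarizers, with the rubbing direction at 45 degrees to them, and check that brightness and color are even across the aperture.

Once the pixels all receive the same signal, nothing sustains the checkerboard, and nothing in the surface alignment would restore it at zero field. I can log the standard settings and hand the microscope over.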